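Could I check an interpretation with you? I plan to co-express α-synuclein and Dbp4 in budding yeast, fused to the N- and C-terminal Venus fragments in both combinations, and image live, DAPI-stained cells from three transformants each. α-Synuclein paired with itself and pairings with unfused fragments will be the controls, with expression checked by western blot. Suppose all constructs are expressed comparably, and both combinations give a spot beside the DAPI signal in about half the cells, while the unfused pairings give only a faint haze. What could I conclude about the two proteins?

Your signal starts as two separately made fusions, which must meet, assemble Venus and mature its chromophore before you see anything. At the meeting step, the fragments could assemble on their own, especially where Dbp4 concentrates one of them in the nucleolus. However, Dbp4 paired with an unfused fragment has the same opportunity, and that fragment is small enough to enter the nucleus. With comparable expression, only a haze in those controls and spots in both tag combinations, self-assembly is an unlikely explanation.

Once assembled, Venus essentially stays together. Brief encounters therefore accumulate, and the trapped pair can travel wherever either partner takes it, while all the unpaired protein remains invisible. This doesn't undo the evidence for association, but it means that spots in half the cells tell you neither the affinity nor the fraction of protein bound.

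Finally, you locate the product against DAPI. The yeast nucleolus stains poorly and lies beside the bright chromatin, so the position fits Dbp4's usual home. A juxtanuclear protein deposit could look similar, though, and DAPI also stains mitochondrial DNA strongly in live yeast, so take care that your landmark is the nucleus.

You could conclude that α-synuclein and Dbp4 come into close proximity in living yeast, consistent with a specific association, and that the complemented pairs accumulate at a site that is probably the nucleolus. A marker such as Nop1-mCherry would settle that location. The result would not establish direct binding or where the proteins first meet, and direct binding would need a test with purified proteins.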